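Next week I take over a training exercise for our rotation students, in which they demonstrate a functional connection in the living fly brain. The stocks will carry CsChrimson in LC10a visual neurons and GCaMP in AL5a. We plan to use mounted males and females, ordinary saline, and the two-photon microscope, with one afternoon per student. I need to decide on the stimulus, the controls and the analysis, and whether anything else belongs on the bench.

The thing to check with LC10a is which target we are recording. In male aDNs, inhibition hides its effect, and it takes picrotoxin plus CGP54626 to bring out a dendritic response. I would consider that treatment for an anatomically supported excitatory connection that stayed silent. Our indicator is in AL5a, though, and LC10a drives those dendrites strongly in both sexes without drugs. Plain saline will show the connection. Blockers would add waiting time and a chance of spontaneous activity for no gain.

That leaves a standard protocol.

1. I'll put the experimental flies on food with 1 mM all-trans-retinal and keep them in the dark. Siblings on retinal-free food will serve as controls for effects of the red light itself.
2. Each student will mount a fly, open the head under saline, and find the AL5a dendrites where they meet LC10a terminals.
3. After recording a quiet baseline, they will deliver four trains at 630 nm. Each will last 5 s and use 10 ms pulses at 40 Hz, with 20 s of rest between trains.
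4. They will correct for motion, outline the dendrites, and calculate ΔF/F as the change from prestimulus fluorescence divided by that prestimulus value.
5. They will average the trains within each animal and compare retinal-fed flies with controls, treating the fly as the replicate and plotting each sex separately.

A rise that follows the light and depends on retinal lets them say that activating LC10a excites AL5a. I'll remind them that this design doesn't count the synapses in between. If someone gets a flat trace from such a dependable target, we'll look at retinal feeding, expression, light delivery and the health of the preparation.

Nothing extra goes on the bench. We'll run the exercise in ordinary saline as planned.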